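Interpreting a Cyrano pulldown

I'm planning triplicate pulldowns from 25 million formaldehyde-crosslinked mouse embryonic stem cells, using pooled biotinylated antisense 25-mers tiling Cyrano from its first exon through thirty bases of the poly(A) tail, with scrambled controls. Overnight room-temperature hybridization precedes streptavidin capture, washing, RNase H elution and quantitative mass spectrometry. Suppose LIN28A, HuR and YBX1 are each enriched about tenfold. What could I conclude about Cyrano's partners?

The obvious reading is that LIN28A, HuR and YBX1 associate with Cyrano. Sticky beads or mistaken identifications are unlikely to explain a reproducible tenfold enrichment, since the scrambled controls share the bead background, and several unique peptides per protein would settle identity.

The real trouble is where the tiling ends. Covering thirty bases of the poly(A) tail puts a probe that is wholly or largely oligo(dT) into the pool. At room temperature, it will hybridize to polyadenylated RNAs generally. A cell holds roughly a hundred thousand or more of these, against perhaps tens to hundreds of Cyrano molecules, so even inefficient capture could swamp your target. Scrambled controls without a long T run won't collect that material, and RNase H will release it along with Cyrano because it also cleaves poly(A) paired with oligo(dT).

All three proteins are abundant and bind many mRNAs, so you would expect them to be enriched even if they never touched Cyrano. Triplicates would simply reproduce the artefact.

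Drop the tail probes and use two independent pools against unique Cyrano sequence. Check by RT-qPCR that they recover Cyrano with little Actb or Gapdh, and ideally include Cyrano-knockout cells. As designed, the experiment would show that these proteins accompany polyadenylated RNA, and it could not identify any of them as Cyrano partners.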